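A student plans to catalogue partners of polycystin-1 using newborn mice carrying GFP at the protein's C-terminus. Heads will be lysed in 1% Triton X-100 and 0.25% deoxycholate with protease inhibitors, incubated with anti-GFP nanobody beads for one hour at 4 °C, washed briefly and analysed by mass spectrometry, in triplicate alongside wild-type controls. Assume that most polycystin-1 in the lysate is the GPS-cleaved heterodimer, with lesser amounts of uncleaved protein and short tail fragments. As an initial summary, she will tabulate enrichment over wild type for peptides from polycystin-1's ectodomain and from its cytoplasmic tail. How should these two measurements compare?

The comparison turns on whether the ectodomain stays attached to the tagged fragment between lysis and the last wash. GPS cleavage breaks the backbone, but leaves the short stalk of the C-terminal fragment buried as a beta strand within the GAIN domain, a tight noncovalent association.

Triton and deoxycholate strip lipids and can release weakly bound partners, but 1% Triton with 0.25% deoxycholate is unlikely to unfold that domain. Separating the fragments generally takes denaturing conditions or mechanical force. An hour in the cold and brief washes should cause little loss, and protease inhibitors limit further clipping. The nanobody binds GFP, far from the junction, so the beads should bring down both halves.

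Could free tail fragments dominate the capture? They carry the tag and will add tail peptides, but even a twofold excess would require about as many free tails as complete molecules. You have specified that they are a minority, and any advantage in reaching the beads should be modest. Uncleaved protein contributes equally to both regions.

She should therefore find both ectodomain and tail peptides strongly enriched over wild type, to broadly similar degrees, perhaps with a slight excess for the tail. The ectodomain, at roughly 3,000 residues against about 200, should give many more distinct peptides despite its glycosylation, so she should compare enrichment per peptide instead of summed counts. If PC1 peptides are undetected in wild type, the exact ratios will depend on how missing values are filled, and small differences between the regions will mean little.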